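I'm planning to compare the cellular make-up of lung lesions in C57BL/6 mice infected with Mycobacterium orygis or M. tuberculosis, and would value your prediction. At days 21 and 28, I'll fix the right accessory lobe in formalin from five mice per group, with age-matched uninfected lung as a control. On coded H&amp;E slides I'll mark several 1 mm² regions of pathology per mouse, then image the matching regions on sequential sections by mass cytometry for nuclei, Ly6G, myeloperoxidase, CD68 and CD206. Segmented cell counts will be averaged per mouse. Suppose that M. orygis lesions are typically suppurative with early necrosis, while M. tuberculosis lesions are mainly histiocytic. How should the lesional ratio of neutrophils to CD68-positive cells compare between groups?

I picture a neutrophil arriving in an M. orygis lesion. It leaves a vessel, engulfs bacteria, releases granules and, within hours to a day or so, may die. Its nucleus fragments, its Ly6G-bearing membrane breaks down and its myeloperoxidase spills onto its neighbours. Formalin preserves whatever stage it has reached, so some neutrophils in necrotic centres will no longer be countable cells, and tightly packed ones may be merged during segmentation. That would undercount them in precisely the group where I expect the most. To erase the difference, however, most would have to be lost from the count, probably enough to cancel a severalfold excess. Suppurative lesions with only early necrosis should still contain many intact, recently recruited neutrophils, and macrophages dying in the same areas also drop out of the denominator.

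A macrophage, meanwhile, may swallow those dying neutrophils and acquire their myeloperoxidase, or share pixels with a neighbour and appear positive for both Ly6G and CD68. This could blur assignments at crowded boundaries, but is unlikely to make a sheet of histiocytes resemble pus. I would define neutrophils as nucleated cells with both Ly6G and myeloperoxidase, and check the masks against the H&E. Neither cell type has time to change the lesion's composition appreciably between excision and fixation of such a small lobe.

I therefore expect the ratio of neutrophils to CD68-positive cells to be higher in M. orygis lesions, plausibly severalfold as a rough estimate, at both time points provided the histological contrast is present at each. M. tuberculosis lesions should be dominated by CD68-positive cells, with a ratio probably below one. Necrosis may make the measured gap somewhat smaller than the true one, but should not reverse it. The result will describe the selected lesions rather than the whole lobe, with uninfected lung serving as a staining and baseline reference.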